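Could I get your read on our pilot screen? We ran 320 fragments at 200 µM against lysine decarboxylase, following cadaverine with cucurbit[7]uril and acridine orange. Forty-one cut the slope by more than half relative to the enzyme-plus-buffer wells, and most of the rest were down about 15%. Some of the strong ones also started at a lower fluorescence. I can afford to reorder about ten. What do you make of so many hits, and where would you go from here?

I suspect many are artefacts, since 13% is a high hit rate. The general 15% drop is probably solvent, if your buffer controls lacked the fragments' DMSO. Low starting fluorescence suggests dye displacement or quenching, and cucurbit[7]uril readily binds cationic and hydrophobic fragments.

Before ordering, I would use the remaining stocks to:

- Retest all 41 against DMSO-matched controls, with 0.01% Triton X-100 to discourage aggregation if the reporter tolerates it.
- Read each without enzyme, before and after adding cadaverine. A smaller step than with vehicle reveals interference, even when starting fluorescence looks normal.
- Run dose responses on the survivors, flagging aldehydes, hydrazines and aminooxy compounds as likely PLP-related nuisances.

Reorder up to ten clean, chemically varied hits and confirm them by measuring cadaverine with LC-MS or dansyl HPLC. That can also rescue real inhibitors that disturb the reporter.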